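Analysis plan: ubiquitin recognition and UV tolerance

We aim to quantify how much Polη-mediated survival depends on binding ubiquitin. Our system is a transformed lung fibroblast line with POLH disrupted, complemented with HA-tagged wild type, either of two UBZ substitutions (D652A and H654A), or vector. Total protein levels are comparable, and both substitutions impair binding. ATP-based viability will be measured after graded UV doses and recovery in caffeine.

Both binding-deficient constructs still carry an altered zinc finger. Such proteins can accumulate poorly on chromatin and rescue less than Polη lacking the finger, so even their agreement could exaggerate the role of binding.

We will therefore add residues 1–511 with a C-terminal nuclear localization signal, plus a full-length PIP2 mutant as its reference. All pools will undergo detergent and micrococcal nuclease fractionation, with and without UV, followed by blotting of whole-cell, soluble, chromatin and insoluble samples.

The endpoint will be rescue lost, (wild type − construct)/(wild type − vector), computed from doses leaving 37% survival. If the substitutions show chromatin depletion and greater losses than the truncation, our primary estimate will be the truncation's loss minus its reference's loss. If the designs agree and chromatin levels are normal, we will attribute the defect to binding more confidently.

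A secondary analysis will address redundancy. Poorer rescue by a PIP1/PIP3-mutated truncation than by the full-length triple PIP mutant will support a UBZ contribution.

Conclusions will be limited to this assay and will acknowledge the deleted RAD18-binding, REV1-binding and regulatory sites.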